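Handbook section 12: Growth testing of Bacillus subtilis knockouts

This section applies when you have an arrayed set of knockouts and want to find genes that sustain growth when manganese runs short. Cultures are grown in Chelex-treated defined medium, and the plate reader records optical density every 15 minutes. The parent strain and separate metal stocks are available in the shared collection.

1. Restore magnesium and calcium, but omit manganese, iron and zinc. Omitting manganese alone can hide mutants, since even 1 µM iron may rescue them.
2. Preculture in this base to reduce carryover, then dilute 1:100.
3. Test the base, each metal separately at 1 µM, and all three. Masking has limited documentation, so this checks your strains.
4. Keep mutants that lag behind the parent and recover with manganese, even if iron also works.
5. Confirm that removing manganese importers worsens the defect relative to the importer-deficient parent, because the base lacks several metals.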